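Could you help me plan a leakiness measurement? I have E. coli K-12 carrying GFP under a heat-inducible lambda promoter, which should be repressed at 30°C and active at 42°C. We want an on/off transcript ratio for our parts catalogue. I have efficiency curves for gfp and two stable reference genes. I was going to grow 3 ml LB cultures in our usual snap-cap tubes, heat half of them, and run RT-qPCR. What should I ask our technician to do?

Ask first for glass culture tubes. Your ratio depends on how low the off state is, and temperature may not be the only thing setting it. In *Rhodococcus equi*, some plastic tubes lift vapA transcript by tens of times at a temperature that normally keeps it low. That evidence comes from one laboratory and may not apply to your promoter, so treat the snap-caps as something to test. If they did raise the baseline, you would catalogue a tight promoter as leaky, and replicates from the same bag could all agree.

1. Put the word "glass" beside every growth step in the instructions, including the overnight cultures. Start three from separate colonies at 30°C.
2. Dilute each into two loosely capped glass tubes, with 3 ml per tube. One will stay at 30°C and the other will be induced.
3. From the same starters, inoculate several snap-caps from every lot you hope to use. Keep these at 30°C with the same fill and shaking.
4. Use a pilot growth curve to time the 42°C shift so that everything is harvested in the same growth phase. Check that the pH is comparable, and stabilize the RNA promptly. A quick spin in plastic is fine, but do not leave live cells waiting there.
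5. Work out Q = A^(Cq in glass at 30°C − Cq in the test culture) for each gene, taking the amplification factor A from your efficiency curves. Divide the gfp value by the geometric mean of the two reference values.
6. Report the normalized value for heated glass cultures as your on/off ratio, and state the vessel.
7. Use snap-caps in future only if their lot agrees with glass within replicate scatter. Record the lot number and repeat the comparison when it changes, since one good lot does not vouch for the next.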